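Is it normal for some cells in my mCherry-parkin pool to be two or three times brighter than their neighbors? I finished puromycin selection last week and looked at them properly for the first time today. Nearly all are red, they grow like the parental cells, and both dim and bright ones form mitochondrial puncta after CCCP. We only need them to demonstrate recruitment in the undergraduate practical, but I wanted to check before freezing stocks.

Yes, that's normal. Cells in a selected pool differ in integration site and copy number, and a two- to threefold spread is modest. Yours grow well and recruit parkin at both brightness levels, so go ahead and freeze them without sorting or cloning.

- Freeze plenty of early-passage vials, at about a million cells each in your usual medium with 10% DMSO, since pools can lose expression over time.
- Thaw one a week or two before the practical and try your CCCP treatment on the teaching microscopes, which may show dim cells less clearly.
- Give students a vehicle-treated well so they can compare diffuse signal with puncta.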